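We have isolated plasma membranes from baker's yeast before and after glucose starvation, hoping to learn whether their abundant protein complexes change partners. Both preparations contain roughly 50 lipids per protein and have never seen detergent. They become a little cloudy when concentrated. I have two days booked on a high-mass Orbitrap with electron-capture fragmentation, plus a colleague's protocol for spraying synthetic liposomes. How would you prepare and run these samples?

I would use 5% (v/v) glycerol in place of any strong supercharger in that protocol. Liposomes can carry twenty times more lipid per protein than your membranes, so gentler charging should release your complexes. The cloudiness also suggests aggregation, which could end a spray before you collect the roughly 2,000 microscans needed for identification. Although usually removed, glycerol both stabilizes membranes and supercharges mildly.

1. Cavitate the homogenized membranes in 500 mM ammonium acetate under nitrogen, starting at 750 psi for 20 minutes on ice. Aim for 100–200 nm vesicles.
2. After 100 kDa filtration, adjust to 300 μg/mL protein in that buffer plus the glycerol.
3. Use matching uncoated 4–5 μm emitters at 1.2–1.5 kV. Survey near −160 V desolvation, 300 °C and 5 V collision voltage.
4. Isolate released complexes and identify them by combined electron-capture and collisional fragmentation.

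Support for this recipe is limited to bacterial membranes, so spend your first morning comparing spray lifetime and resolved species with and without glycerol at fixed settings. Interpret absences cautiously, since deeply buried proteins can escape detection.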